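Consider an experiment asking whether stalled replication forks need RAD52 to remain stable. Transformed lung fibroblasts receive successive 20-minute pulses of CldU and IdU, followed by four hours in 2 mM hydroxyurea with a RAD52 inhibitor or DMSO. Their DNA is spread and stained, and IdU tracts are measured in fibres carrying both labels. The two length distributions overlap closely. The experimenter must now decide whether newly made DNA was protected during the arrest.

A fibre image arises when antibodies bind labelled DNA, and one labelled strand is enough to draw the whole tract. If MRE11 removes just one strand from a reversed fork's arm, the measured length can stay unchanged. This appears to happen under RAD52 inhibition, so digest the surviving single strand with S1 nuclease before judging protection.

Repeat both treatments with and without 50 µM mirin, an MRE11 inhibitor, and include unstalled controls. Permeabilise attached cells in buffered 0.5% Triton X-100 for 5–10 minutes. Wash with PBS and then zinc-containing S1 buffer, pH 4.6. Give paired cultures 20 U/mL S1 or buffer alone for 30 minutes at 37°C, then wash, scrape, pellet, lyse and spread.

Compare IdU lengths with identically digested DMSO controls. Shortening that needs S1 and is prevented by mirin supports hidden degradation. Because S1 also cuts gaps, confirm nascent-strand exposure by non-denaturing IdU staining, and use neutral comets to select a time before breakage. The fibre evidence is limited, so establish the effect size in your own cells.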